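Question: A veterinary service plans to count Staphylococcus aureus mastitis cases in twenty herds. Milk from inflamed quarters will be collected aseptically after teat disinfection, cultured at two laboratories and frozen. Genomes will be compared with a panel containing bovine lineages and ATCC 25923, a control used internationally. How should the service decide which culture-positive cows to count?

Model answer: Pickup from teat skin is the usual worry, which disinfection and aseptic collection reasonably address.

Less obviously, the panel includes a laboratory standard, inviting the reading that anything matching it is an artefact. Distribution on that scale may give a strain a life outside laboratories. Salmonella ATCC 14028 has descendants in livestock with core genomes identical to stocks, possibly because it keeps escaping.

Nobody should assume that ATCC 25923 behaves likewise, but if it does, rejecting matches would undercount mastitis and leave infected cows in the milking line.

The service should provisionally count every symptomatic, culture-positive cow, because similarity alone cannot demonstrate contamination. For matches, it should learn whether and when either laboratory handled that control. It should examine assemblies for engineered markers or newly gained plasmids and prophages, drawing nothing from their absence. Verified isolates from unrelated laboratories that don't use the strain would support circulation. Finally, it should reculture the frozen milk or, better, have fresh milk tested elsewhere, excluding a cow only when independent evidence indicates contamination.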